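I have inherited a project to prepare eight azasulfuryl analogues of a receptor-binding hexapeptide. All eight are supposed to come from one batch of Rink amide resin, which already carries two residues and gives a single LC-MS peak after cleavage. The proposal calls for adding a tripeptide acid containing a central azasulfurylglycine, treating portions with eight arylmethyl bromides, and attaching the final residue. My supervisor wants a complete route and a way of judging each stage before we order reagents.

What matters most is the state of the sulfonyl-bound hydrazide nitrogen during activation. I need its hydrogen for the later alkylation, but with that hydrogen present the fragment can fall apart and hand the resin only its N-terminal residue. I could lose something like four chains in five. Base-free diisopropylcarbodiimide (DIC) offers no escape, because a sulfahydantoin can form instead.

That nitrogen needs a removable substituent. Allyl and phenylsulfonylethyl permit coupling but are hard to get off, so I will use Fmoc there and Alloc at the N-terminus. Reactions will be at room temperature except where I note otherwise.

First I will make the Alloc tripeptide tert-butyl ester. I will stir it in aqueous dioxane with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate, starting with 1 hour at 0 °C and continuing for 18 hours after warming. I should budget on recovering about two thirds from chromatography. Then 1.5 hours in 1:1 TFA/dichloromethane will release the acid.

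The coupling needs 1.25 equivalents each of acid, DIC and HOBt in DMF for 18 hours. Acetic anhydride capping comes next, while the nitrogen is shielded. Only then will I strip Fmoc with 20% piperidine in DMF, in two half-hour rounds.

Each of the eight portions gets 3 equivalents of bromide and 3 of 40% aqueous tetraethylammonium hydroxide in DMF for 18 hours. To take off Alloc, I will run two 2-hour treatments with 0.2 equivalents of Pd(PPh3)4 and 7 of dimethylbarbituric acid in 3:2 dichloromethane/DMF. A 0.5% sodium diethyldithiocarbamate wash must precede the last residue.

Since this route rests on a single peptide family, I want LC-MS after coupling and alkylation. Kaiser testing would score a deletion as success. That product would retain Alloc but lack 94 Da plus the fragment's C-terminal residue mass, relative to the unsubstituted target. I will also weigh unalkylated against dialkylated material before repeating any alkylation.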